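Dear student,

Under an inflated cuff, forearm oxygen saturation can seem to fall less than half as fast on a time-domain optical instrument as on a continuous-wave oximeter, possibly because their scattering assumptions differ. Someone expecting the steeper slope might blame the cuff. Expectations tend to retain the peculiarities of wherever they were formed, which brings me to your project.

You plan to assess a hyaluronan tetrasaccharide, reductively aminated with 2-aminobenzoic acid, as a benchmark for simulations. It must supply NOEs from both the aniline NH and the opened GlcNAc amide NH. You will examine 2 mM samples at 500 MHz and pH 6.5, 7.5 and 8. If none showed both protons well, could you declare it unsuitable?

A search bounded by other systems' behaviour can miss the place where yours works. Generic exchange rates are your borrowed slope, and rejecting the compound would be like blaming the cuff. They predict a compromise at pH 7.5 to 8 and no amide above 9. In fact, the reported optimum is 9.4, with the amide still useful. No analogy could supply that figure, and it rests on this compound alone.

You could conclude only that those three conditions were poor. Continue your 1D spectra to about pH 10, spacing them tightly above 8.5, and acquire the NOESY at the same temperature wherever the weaker NH is strongest. Then compare proton and carbon shifts with those at pH 6. Negligible changes would support benchmarking simulations of neutral solution, while large ones would mean that your restraints may describe only the alkaline form.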